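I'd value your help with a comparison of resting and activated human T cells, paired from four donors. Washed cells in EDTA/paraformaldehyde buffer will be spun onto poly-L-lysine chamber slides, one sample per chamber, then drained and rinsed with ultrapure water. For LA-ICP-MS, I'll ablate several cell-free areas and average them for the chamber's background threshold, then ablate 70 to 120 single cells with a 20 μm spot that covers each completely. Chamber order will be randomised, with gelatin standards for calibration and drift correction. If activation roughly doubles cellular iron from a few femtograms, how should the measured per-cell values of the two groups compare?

The activated cells should read about twice as high as the resting cells from the same donor, for example roughly 6 fg against 3 fg. Individual cells will vary, so expect overlapping distributions with a clear shift in their means.

Because the spot covers each cell completely, the larger activated cells are fully sampled and the signal represents total iron per cell. The fixed spot also takes in the same area of slide each time, so cell-free spots provide an appropriate background.

You might wonder whether blanks taken beforehand stay representative while the cells are measured. For this to distort a twofold difference, background would have to shift by a sizeable fraction of a cell's signal, and do so differently between groups. Around a hundred spots is a short run, probably minutes to tens of minutes, and every chamber gets fresh blanks. The gelatin standards correct sensitivity drift, while randomised order keeps any remaining drift from systematically favouring either group.

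Calculate the activated-to-resting ratio for each donor, and expect those four ratios to cluster around two.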